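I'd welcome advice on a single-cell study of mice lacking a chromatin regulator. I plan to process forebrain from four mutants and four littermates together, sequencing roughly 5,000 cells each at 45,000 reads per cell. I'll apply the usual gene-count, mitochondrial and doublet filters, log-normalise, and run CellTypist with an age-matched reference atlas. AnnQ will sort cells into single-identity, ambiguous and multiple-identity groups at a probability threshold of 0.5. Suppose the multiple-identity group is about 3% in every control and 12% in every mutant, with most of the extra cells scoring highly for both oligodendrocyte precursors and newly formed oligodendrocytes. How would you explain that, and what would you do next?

I notice first that these two identities are consecutive steps in one lineage. CellTypist scores each type independently, so a cell partway between them can exceed 0.5 for both.

Could the extra cells be doublets? Filters can miss pairs of related cells, but I need to explain roughly 450 extra cells per mutant. At this recovery, a typical droplet run yields roughly 4% doublets in total, and only a small fraction would be this particular pairing. Ambient RNA could also blend identities, but I would expect it to affect many cell types. Neither fits a large, lineage-specific excess in every mutant processed alongside its controls.

I also wonder about the threshold, since a small shift in scores could push many borderline cells over it. But the extra cells score highly for both types, so that seems unlikely to explain a fourfold rise.

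My reading is therefore that mutants accumulate cells with a mixed precursor and early oligodendrocyte programme, most likely because differentiation is delayed or stalled. Faster entry into differentiation or failure to silence precursor genes could look similar. I would next check that these cells have singlet-like RNA counts, place them along the lineage trajectory, and compare stage proportions and expression per mouse. Then I would look in sections for Pdgfra together with Enpp6 or Bcas1 in individual cells, and use an EdU pulse-chase with mature oligodendrocyte and myelin staining. Persistent intermediates with fewer labelled mature cells would support a stall.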